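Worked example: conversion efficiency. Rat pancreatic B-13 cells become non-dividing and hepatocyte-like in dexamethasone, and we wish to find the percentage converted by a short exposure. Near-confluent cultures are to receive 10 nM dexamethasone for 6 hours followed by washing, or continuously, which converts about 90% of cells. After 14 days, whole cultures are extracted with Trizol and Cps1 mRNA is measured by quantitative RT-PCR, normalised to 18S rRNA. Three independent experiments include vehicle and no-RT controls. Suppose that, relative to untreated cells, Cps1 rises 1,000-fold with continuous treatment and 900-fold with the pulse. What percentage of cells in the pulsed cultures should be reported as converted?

The tempting calculation is 900/1,000 × 90%, or 81%. However, Trizol pools every cell, so your signal combines the fraction converted, the Cps1 expression in each converted cell, and each cell's contribution of 18S rRNA. The calculation needs converted cells to be equivalent under both treatments.

That is doubtful here. One culture has had dexamethasone for 336 hours, while the other had six hours and then nearly two weeks without it. Cps1 is itself glucocorticoid-responsive and rises as the cells mature, so expression per cell could readily differ twofold. The same signal could come from 90% of cells at 0.9 times the reference level or about 54% at 1.5 times. Hormone withdrawal makes lower expression the more natural direction, which would imply very extensive conversion, but the assay does not measure this. Moreover, 900 versus 1,000 is only about 0.15 PCR cycles, too little to resolve.

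The denominator also shifts. Converted cells stop dividing and enlarge, whereas unconverted cells can keep dividing. Near-confluence limits this, but just two doublings would turn an initial 80% converted into 50%. Conversely, if converted cells hold roughly three times as much rRNA, a culture that is 70% converted draws almost 90% of its RNA from them, so the signal flattens as conversion rises.

You should not report a percentage of cells from these data. Report that the pulse gave about 90% of the continuous-treatment Cps1 mRNA level, consistent with substantial, lasting conversion. For a percentage, immunostain parallel day-14 cultures for CPS1 and count positive cells against all nuclei, tracking total cell numbers to reveal overgrowth or loss.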